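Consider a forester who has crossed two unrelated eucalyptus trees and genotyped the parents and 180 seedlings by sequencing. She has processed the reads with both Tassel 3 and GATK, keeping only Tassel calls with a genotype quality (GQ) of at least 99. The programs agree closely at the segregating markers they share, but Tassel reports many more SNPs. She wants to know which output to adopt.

Such surpluses arise when read errors become heterozygous calls at monomorphic sites, which shared segregating markers exclude. Even at GQ ≥99, Tassel 3 can produce roughly thirty times as many spurious SNPs as GATK at GQ ≥20, though evidence is limited. Check each whole output using every site's heterozygote fraction (Ho) and minor allele frequency (MAF). Below Ho 0.2, count minor-allele calls as errors. Above 0.8, count homozygous progeny and heterozygous parents. Between, count calls contradicting AA×Aa (MAF ≤0.37) or otherwise Aa×Aa. Compare each class's errors at cutoffs giving equally many middle-class calls.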